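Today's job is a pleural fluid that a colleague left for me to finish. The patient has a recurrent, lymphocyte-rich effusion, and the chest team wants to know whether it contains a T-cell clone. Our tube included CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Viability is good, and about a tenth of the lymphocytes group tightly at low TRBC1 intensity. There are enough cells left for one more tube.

What catches my eye is that weak TRBC1, with no TRBC2 stain beside it, is the only evidence. Reactive T-cells can look like this through a staining artefact, so for now clonality is indeterminate. I will spend the remaining cells on a tube containing both isoform antibodies, gate αβ subsets by their other markers, and acquire at least 200 events in each. Restriction requires one isoform to exceed 85%. I have little evidence for that cutoff in effusions, so I will check it against benign fluids and confirm that background T-cells split cleanly.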